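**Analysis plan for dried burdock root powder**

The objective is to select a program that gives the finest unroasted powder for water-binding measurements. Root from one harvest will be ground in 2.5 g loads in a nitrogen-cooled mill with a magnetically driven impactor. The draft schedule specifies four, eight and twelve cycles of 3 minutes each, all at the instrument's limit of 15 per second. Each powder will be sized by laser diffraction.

Every scheduled run uses the maximum rate, so a plateau could be mistaken for the root's grinding limit. An intermediate rate may roughly halve the diameter where additional cycles achieve nothing.

We will therefore begin by testing 8, 10, 12 and 15 per second, holding the load and four-cycle program constant. The lowest surface-weighted mean diameter, D[3,2], will determine the rate. Because the optimum is poorly established across materials, independent loads will verify it against adjacent settings. Duration will be optimized afterward, at that rate alone.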